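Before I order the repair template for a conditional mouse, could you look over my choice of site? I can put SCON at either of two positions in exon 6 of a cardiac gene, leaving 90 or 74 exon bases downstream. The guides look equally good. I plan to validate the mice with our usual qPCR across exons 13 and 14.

Take the site leaving 74 bases, after confirming that their loss produces an early stop. SCON's donor sometimes splices directly to exon 7, omitting that stretch from a share of transcripts before Cre and, where the locus is affected, almost all afterwards. Losing 90 bases would preserve the frame and possibly protein function.

Your usual qPCR could look normal despite this. Measure the junction between that stretch and exon 7 in wild-type, unrecombined and recombined hearts. Outcomes vary among alleles, with unknown odds, so yours needs its own check.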